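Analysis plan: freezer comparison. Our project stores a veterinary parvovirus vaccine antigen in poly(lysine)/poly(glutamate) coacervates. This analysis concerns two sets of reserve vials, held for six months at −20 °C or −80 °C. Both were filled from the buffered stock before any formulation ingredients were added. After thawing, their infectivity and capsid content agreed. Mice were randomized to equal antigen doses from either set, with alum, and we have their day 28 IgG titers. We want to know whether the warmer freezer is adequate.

An IgG titer reflects everything injected with the antigen. When virus is released from poly(lysine)/poly(glutamate) coacervates and given with alum, the polypeptides and release solution come along, and lower IgG should be expected even at full infectivity. Covered epitopes and disturbed alum adsorption are possible, unproven reasons.

These vials, however, were filled before formulation. Neither set met polypeptides or release solution, so there is no carryover to allow for. We will use the ordinary two-group analysis, without polymer controls or a removal step.

1. We will log-transform each mouse's endpoint titer against native antigen.
2. We will subtract the mean log titer at −80 °C from that at −20 °C and calculate a Welch 95% confidence interval.
3. We will back-transform the difference and its limits to obtain the ratio of geometric mean titers.
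4. We will accept the warmer freezer if the lower limit exceeds the margin fixed before unblinding.

A clear difference will be read as an effect of storage temperature. An interval spanning the margin will be reported as inconclusive.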